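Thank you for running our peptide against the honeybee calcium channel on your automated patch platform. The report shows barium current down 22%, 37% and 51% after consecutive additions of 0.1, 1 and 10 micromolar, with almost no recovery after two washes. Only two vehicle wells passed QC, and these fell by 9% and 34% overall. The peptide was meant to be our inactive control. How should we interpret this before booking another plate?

I'd treat this plate as inconclusive, with rundown the likeliest explanation. It doesn't establish that your peptide is active, and we shouldn't derive an IC50 from it. Concentration rose with recording time, one vehicle well lost 34% by itself, and washing restored little. The response is also shallow: simple block giving 22% at 0.1 micromolar would exceed 95% at 10. However, two vehicle wells are too few to correct for drift or exclude a partial, slowly reversible effect.

Before you book, we should review the individual time courses. A steady decline that starts before dosing and continues through the washes favors rundown. Drops at each addition in vehicle wells too suggest a solvent or pipetting effect, especially if seal or access resistance changes. Drops toward a new plateau only in peptide wells would suggest real activity in the sample. Please send us its solvent, purity and mass spectrometry report, and tell us why it was expected to be inactive, since inactivity at mammalian channels may not carry over to honeybee.

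The next step would be a small vehicle-only run to stabilize the current, using fresh ATP in the internal, less frequent pulses and a longer baseline, with perforated patch as the fallback. I'd want less than about 15 to 20% loss over the full protocol. We should then compare a single 10 micromolar addition with time-matched vehicle, aiming for at least eight passing wells each, alongside your active peptide and a final cadmium block. Solvent and any carrier, such as 0.1% BSA, should match throughout. If space allows, lower concentrations can go in separate wells.

If peptide and vehicle decline together, with little scatter, you can keep it as your control. If the peptide still inhibits, test a freshly synthesized batch to separate contamination from true activity, and choose another control, such as a scrambled version, if that batch blocks too.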